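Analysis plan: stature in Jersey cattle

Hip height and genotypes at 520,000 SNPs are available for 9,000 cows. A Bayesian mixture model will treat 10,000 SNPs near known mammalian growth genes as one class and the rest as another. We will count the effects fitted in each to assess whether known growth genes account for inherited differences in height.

Before interpreting any counts, we will simulate heights on these cows' genotypes at matching heritability, with every causal variant inside the growth class, and refit replicates. This is necessary because BayesRC can shift hundreds or thousands of tiny effects onto linked outside SNPs even when an annotation is complete. We will then relocate increasing fractions of causal variants outside and report each scenario matching our class-by-component counts. Those counts will support additional genes only if the all-inside scenario fails where others succeed. An all-inside match will leave completeness unresolved.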